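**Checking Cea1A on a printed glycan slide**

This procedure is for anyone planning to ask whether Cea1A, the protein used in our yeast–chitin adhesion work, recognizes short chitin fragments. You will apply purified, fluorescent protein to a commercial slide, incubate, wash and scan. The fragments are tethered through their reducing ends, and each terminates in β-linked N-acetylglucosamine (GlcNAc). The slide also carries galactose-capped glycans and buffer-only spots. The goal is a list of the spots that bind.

Chitinase pretreatment matters when Cea1A-displaying baker's yeast are briefly mixed with New England Biolabs chitin beads, where specific adhesion fails unless the beads are partly digested. This slide already presents glycans capped with β-linked GlcNAc, which purified Cea1A binds without any digestion. The ordinary array procedure applies.

1. Rehydrate and block the slide as its supplier directs, to limit protein sticking to the background.
2. Cover the printed area evenly with labeled Cea1A in binding buffer, so that every spot sees the same concentration.
3. Incubate in a dark, humid chamber, since light bleaches the dye and drying leaves false signals.
4. Wash for the specified time and spin dry. Consistent timing keeps slides comparable, because bound protein is gradually lost during washing.
5. Scan below detector saturation, so that bright spots can be told apart.
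6. Subtract local background and average the replicate spots to reduce printing variation.

Report as binders the fragments whose signals stand clearly above the galactose-capped and buffer-only spots.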